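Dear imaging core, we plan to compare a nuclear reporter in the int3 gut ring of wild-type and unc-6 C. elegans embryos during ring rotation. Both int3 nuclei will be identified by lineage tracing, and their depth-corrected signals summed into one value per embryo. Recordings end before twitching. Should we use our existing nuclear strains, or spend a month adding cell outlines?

Motion blur is the usual concern, but you finish before the embryos move.

More interesting is your reliance on an organelle to represent a cell. A part can look properly placed when the whole has failed to follow, so success gets overcounted. In unc-6 embryos, nuclei can sit dorsal and ventral in unrotated rings, disguising a nearly universal defect. A claim about rotation would need membrane boundaries scored against the midlines, with left/right identity tracked.

That may well happen in your embryos, but it only misleads someone who infers cell orientation. You add the same two nuclei together, and their sum doesn't depend on which you call dorsal. Use your existing strains, and compare the totals at matched stages.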